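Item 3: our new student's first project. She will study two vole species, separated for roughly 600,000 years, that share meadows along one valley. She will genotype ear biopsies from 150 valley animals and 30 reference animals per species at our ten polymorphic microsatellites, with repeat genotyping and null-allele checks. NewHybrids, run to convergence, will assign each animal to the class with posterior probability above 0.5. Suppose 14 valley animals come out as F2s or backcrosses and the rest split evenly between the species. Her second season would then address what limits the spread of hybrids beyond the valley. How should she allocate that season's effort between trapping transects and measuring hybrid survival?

Either use of the second season presupposes that the 14 animals are hybrids, so the counts come first. They comprise 68 of each species, 14 later-generation hybrids and no F1s. Every F2 or backcross requires an F1 parent, and F1s are usually the easiest hybrid class to recognise. Their absence is possible, since voles are short-lived and a few fertile F1s could leave many descendants, but it calls for a comparison with what would be seen if there were no hybrids at all.

Repeat genotyping and null-allele checks largely dispose of scoring artefacts. Convergence shows only that the model has been fitted properly, and says nothing about whether the markers distinguish the classes. The ten loci are polymorphic, which does not make them diagnostic. Species separated for 600,000 years can share allele sizes through both ancestry and recurrent mutation. With 30 reference animals, an allele at 2% frequency is missed about 30% of the time, and valley frequencies may differ from those of the references.

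A pure animal carrying a few alleles that seem typical of the other species will therefore fit its own class imperfectly. It will fit an F1 much worse, because that requires mixed ancestry at every locus, but it may pass a threshold of 0.5 as a backcross. Misassigning about 9% of pure animals in this way would produce the observed pattern, including the missing F1s. The actual error rate is unknown, so real hybridisation remains possible, but these results cannot establish it. Transects could end up mapping shared alleles, and a survival study could compare pure voles with other pure voles.

The season should not yet be allocated to either. She should first type the existing DNA from the 14 candidates, the references and a subset of apparently pure valley animals with genome-wide SNPs, which can separate recent admixture from shared variation. Until that confirms hybrids, there is a substantial risk of spending a season explaining the limited spread of hybrids that do not exist.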